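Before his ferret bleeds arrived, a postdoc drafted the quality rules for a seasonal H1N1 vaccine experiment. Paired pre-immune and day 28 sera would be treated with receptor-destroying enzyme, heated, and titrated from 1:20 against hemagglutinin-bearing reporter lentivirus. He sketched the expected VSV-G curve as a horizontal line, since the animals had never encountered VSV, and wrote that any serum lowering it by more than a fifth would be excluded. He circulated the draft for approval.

I would hold back both the sketch and the exclusion rule. Properly treated ferret serum can still neutralize VSV-G particles without any VSV exposure. The curve may sag at 1:20 and recover with dilution, so his rule could discard good samples.

He should start with RdPro, a modified RD114 envelope reported to escape this inhibition, and compare it with VSV-G on several pre-immune and day 28 sera. That pilot needs the real cells, backbone, treatment, and complete dilution series. For each virus, percent infectivity is 100 × (serum signal − background) / (no-serum signal − background). A control qualifies if it stays near 100%, within the scatter of no-serum replicates, and has no dose trend. The expected curves and exclusion rules should be written afterward.

A drop confined to VSV-G does not invalidate an H1 titer when RdPro is flat and pre-immune serum spares the H1 particles. Support for this advice is slim, so the pilot must confirm that RdPro behaves with his animals.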